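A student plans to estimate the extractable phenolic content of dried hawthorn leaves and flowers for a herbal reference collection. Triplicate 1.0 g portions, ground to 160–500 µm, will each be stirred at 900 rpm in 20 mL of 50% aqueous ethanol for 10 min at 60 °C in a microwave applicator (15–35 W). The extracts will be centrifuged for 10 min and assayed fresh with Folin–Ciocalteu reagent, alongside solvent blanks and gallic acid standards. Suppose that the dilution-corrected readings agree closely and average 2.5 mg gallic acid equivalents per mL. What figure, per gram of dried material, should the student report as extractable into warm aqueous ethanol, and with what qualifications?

Your arithmetic is 2.5 mg/mL × 20 mL ÷ 1.0 g, or 50 mg/g, so the question is what produces the colour. Folin–Ciocalteu reagent responds to reducing substances, including ascorbate, some amino acids and, weakly, sugars, and solvent blanks cannot correct for these. To matter, they would need to contribute several milligrams of gallic acid equivalents per gram. Dried leaves and flowers retain little ascorbate, and their sugars react too weakly, so a phenolic-free extract should give only a small fraction of your reading. Hawthorn is rich in procyanidins, flavonoids and chlorogenic acid, which readily account for it.

Solvent loss could inflate the concentration, but a 10% error requires losing about 2 mL, which is unlikely in ten minutes at 60 °C in a covered vessel. Liquid retained in the pellet has essentially the same concentration as the supernatant, so 20 mL remains the right multiplier.

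Report about 50 mg gallic acid equivalents per gram of dried material, with the triplicate standard deviation. Describe it as Folin–Ciocalteu total phenolics extractable under the stated conditions, noting that individual phenolics respond differently, other reductants contribute slightly, and one extraction is not exhaustive. State whether the mass was corrected for residual moisture.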